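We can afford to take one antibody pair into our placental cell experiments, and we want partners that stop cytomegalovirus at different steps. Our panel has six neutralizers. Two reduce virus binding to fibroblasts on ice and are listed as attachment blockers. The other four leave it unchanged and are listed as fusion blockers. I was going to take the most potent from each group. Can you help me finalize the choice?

Lists like yours come from chilling cells to prevent entry and counting whatever sticks. That may chiefly capture heparan sulfate tethering. Your four "fusion blockers" could include antibodies that weaken firm attachment at body temperature, so your pair might overlap in mechanism.

Reclassify before choosing. Pretreat virus carrying separate capsid and envelope labels for two hours at 37°C, including buffer and inactive antibody controls. Run cold binding, infectivity and warm binding from each mixture. For warm binding, allow 20 minutes at 37°C, exchange into medium with the same antibody, and fix 100 minutes afterward.

Calculate A, total particles per cell relative to control, and P, the envelope-free capsid fraction relative to control. Pair an antibody with low A with one that has low P and normal binding at both temperatures. If infection falls far below A × P, some of its action remains unexplained.

Do this in your placental cells, because mechanisms can vary with cell type. Misclassification is a possibility with limited evidence behind it, and an early time course will help distinguish poor attachment from degradation.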